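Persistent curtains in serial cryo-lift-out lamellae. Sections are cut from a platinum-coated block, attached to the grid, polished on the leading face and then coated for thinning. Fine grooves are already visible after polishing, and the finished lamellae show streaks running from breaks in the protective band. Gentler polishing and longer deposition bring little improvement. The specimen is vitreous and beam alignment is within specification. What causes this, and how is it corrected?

The likeliest cause is polishing through a bare section top. Each top is freshly cut, so the block's coat does not protect it. The beam enters there and probably carries its roughness down the leading face as grooves, even at low current. Platinum then covers the ridges unevenly, breaks through at thin spots and seeds curtains.

Image one section after attachment, polishing and coating to see where defects first appear, then correct in this order:

1. After attachment, turn the grid to face the GIS and cap the tops with platinum for about 20 seconds. With the grid perpendicular to the ion beam, polish each leading face through the cap, using about 1 nA for gallium at 30 kV. Return to the milling angle and coat the fresh face for about 60 seconds. Adjust the times so the cap survives polishing and the front coat survives thinning.
2. If grooves start at particles, suspect frost or attachment debris. Finish all attachment and coarse milling first, and clear the edge before coating.
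3. If the coat is lumpy or cracked even over smooth areas, purge the GIS, check for shadowing by grid bars, and apply two or three short coats.

The cap does not help in every lab, so polish a few sections before applying it and the rest afterwards, looking for a smoother face before the final deposition and an unbroken band after thinning. If grooves persist under an intact cap, polish from a direction a few degrees different where geometry allows, or place narrower windows behind intact platinum. Streaks starting inside the specimen instead indicate dense inclusions, which coating will not cure.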